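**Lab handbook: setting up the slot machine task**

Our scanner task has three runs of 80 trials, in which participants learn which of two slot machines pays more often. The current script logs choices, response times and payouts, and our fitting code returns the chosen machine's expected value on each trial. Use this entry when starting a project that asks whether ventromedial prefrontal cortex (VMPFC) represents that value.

1. Add a confidence rating (50–100%) after every choice, before the payout. Confidence climbs with value and could explain VMPFC activity credited to it.
2. Z-score ratings and chosen values within participant and run, so their coefficients share a scale.
3. Enter both as cue modulators in one GLM, with orthogonalisation disabled, so neither gets priority.
4. Using an independent VMPFC mask, test each coefficient, then their paired difference. Report value coding beyond confidence only if value survives. Failure leaves the question open, as both signals may coexist.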